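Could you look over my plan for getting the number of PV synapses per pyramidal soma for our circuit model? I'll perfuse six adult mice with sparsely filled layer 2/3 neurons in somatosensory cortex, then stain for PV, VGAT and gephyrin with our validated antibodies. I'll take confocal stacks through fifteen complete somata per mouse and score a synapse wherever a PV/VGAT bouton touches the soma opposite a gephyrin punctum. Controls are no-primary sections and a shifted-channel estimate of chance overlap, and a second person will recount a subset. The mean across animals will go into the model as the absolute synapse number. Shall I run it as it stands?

Six animals with fifteen complete somata each should give a reasonably precise mean, and whole-cell stacks avoid extrapolation from single sections. Requiring PV, VGAT and gephyrin together makes the identification fairly specific. The no-primary sections, channel shift and recount address background, chance overlap and observer variation. What remains is whether one scored contact equals one synapse, which matters because the model needs an absolute number.

Confocal resolution is roughly a quarter of a micron laterally and several times worse axially, comparable to or larger than an inhibitory synapse. Neighbouring boutons can merge, especially at the top and bottom of the soma, and one bouton can form more than one synaptic junction. Gephyrin detection in perfusion-fixed tissue is also sensitive to fixation and antibody penetration, even with a validated antibody, while weak PV staining can exclude real terminals. Requiring all three markers compounds these losses.

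Errors can run the other way as well. A bouton touching the soma may actually synapse on a thin adjacent dendrite, whose gephyrin appears to lie at the somatic membrane. Shifting channels breaks up real bouton and gephyrin pairs, so it does not properly estimate this misassignment. There is no reason to expect the errors to cancel, and a second observer would reproduce both. An undercount seems somewhat more likely, but its size cannot be established from these images, and more cells would only tighten the interval around a biased value.

The plan is suitable for counting putative PV contacts, but probably not for an uncorrected absolute synapse number. It should run with one addition, a calibration of a few confocally scored somata against correlated volume electron microscopy with PV terminals identified. The resulting ratio of true synapses to scored contacts, with its uncertainty, should convert the mean before it enters the model.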